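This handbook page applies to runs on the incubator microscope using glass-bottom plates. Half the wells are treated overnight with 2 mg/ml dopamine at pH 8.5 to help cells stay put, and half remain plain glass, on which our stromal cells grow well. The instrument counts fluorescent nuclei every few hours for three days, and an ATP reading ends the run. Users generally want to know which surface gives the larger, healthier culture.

1. Expect the curves to cross. Contact with polydopamine alone can improve attachment yet slow division, putting coated wells ahead for roughly 12 hours and behind over 24–72 hours. Choosing by the first images would therefore mislead you.
2. Seed at most about 4,000 cells per well in 96-well plates, because crowding hides growth differences.
3. Divide coated counts by plain-glass counts at each time to locate the crossover.
4. During exponential growth, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count). Use attached cells for the initial count so that attachment does not distort the rate.
5. Divide blank-corrected ATP signal by cell number. A lower total with an unchanged ratio means fewer cells, and does not by itself establish toxicity.
6. Confirm slower division with EdU, since cell loss also lowers counts. A harmless result with free polydopamine cannot exclude a contact effect.
7. Pilot each new cell line, because findings vary between laboratories and your curves may not cross.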